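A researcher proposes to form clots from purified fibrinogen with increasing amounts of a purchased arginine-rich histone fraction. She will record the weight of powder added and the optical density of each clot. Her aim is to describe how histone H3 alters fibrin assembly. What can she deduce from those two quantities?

Each histone's dose equals its mass fraction times the total, so adding powder raises all components together. She should expect several: the arginine-rich product VIII-S reads as mostly H4 and H2 variants, with minor H3, by tryptic LC-MS/MS. Could those others drive the response? Quite possibly, and optical density can neither separate their contributions nor identify them.

It follows that composition needs its own measurement, by gel or immunoblot against standards, backed by LC-MS/MS. Attribution requires varying H3 alone. She should initially plot a mixed lot by mass as mixed core histones, and add a pure H3 series.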